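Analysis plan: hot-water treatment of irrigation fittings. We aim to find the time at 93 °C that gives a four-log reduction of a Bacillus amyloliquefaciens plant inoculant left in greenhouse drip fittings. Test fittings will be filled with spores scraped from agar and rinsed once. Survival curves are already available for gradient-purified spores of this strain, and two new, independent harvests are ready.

The conventional analysis would multiply the existing D-value by four, but that risks too short a treatment. Lightly washed spores, particularly from agar, withstand wet heat longer than purified ones, even when core water, calcium dipicolinate and germination agree.

The primary endpoint will therefore be the four-log time of the once-rinsed spores, measured at 93 °C in the treatment water. We will plot log10(N/N0) against time and read the crossing at −4. We will use D = −1/slope only where the plot is straight over that range.

The purity effect is known from only a few B. subtilis and B. cereus strains, so a secondary analysis will check it in our organism. Each harvest will supply a once-rinsed and a gradient-purified portion, matched for count, refrigeration and preheating. Microscopy and supernatant protein will document cleanliness, but no correction factor will be derived from them.

The recommended treatment will be the longest relevant time plus heating lag and a batch margin. We will confirm it with once-rinsed spores in the coldest fitting, loaded heavily enough to demonstrate four logs.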